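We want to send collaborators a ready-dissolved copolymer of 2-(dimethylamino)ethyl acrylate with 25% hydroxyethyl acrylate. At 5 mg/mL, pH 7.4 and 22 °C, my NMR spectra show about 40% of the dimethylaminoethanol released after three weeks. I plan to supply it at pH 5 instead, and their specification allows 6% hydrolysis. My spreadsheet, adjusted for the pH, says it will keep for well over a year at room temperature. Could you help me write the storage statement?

Release curves for these polymers have a fast first phase and a slower second one, and neither rate is proportional to bulk hydroxide. Your three-week average understates the initial rate about fourfold. The larger error is the pH adjustment, which assumes a 250-fold slowdown where you can expect only about sevenfold initially and twentyfold later.

Your budget is B = −ln(0.94) = 0.062, less any hydrolysis present on dissolving. With a starting estimate of 0.016 per day for the initial rate at pH 5, the conservative limit is just under four days, including transit.

To claim more, prepare the exact solution you will send and measure the released fraction x straight away, repeatedly through the first day, and daily for at least a week. Verify that the buffer really holds pH 5. Fit two lines to −ln(1 − x) against time, giving k1 before the bend at t1 and k2 after it. With upper confidence bounds on both, quote t1 + (B − k1·t1)/k2, unless B ≤ k1·t1, in which case quote B/k1. Confirm that on another batch aged to expiry. If you need months, consider sending dry polymer.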